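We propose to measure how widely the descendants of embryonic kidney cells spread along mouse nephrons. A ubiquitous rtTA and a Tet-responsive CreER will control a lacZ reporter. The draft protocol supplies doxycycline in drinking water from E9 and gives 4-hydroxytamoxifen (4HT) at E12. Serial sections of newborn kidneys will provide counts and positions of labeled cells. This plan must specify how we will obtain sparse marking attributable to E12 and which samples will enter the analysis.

Compare doxycycline start dates before committing the main cohort. In retinal ganglion cells of mice with both Tet components at Rosa26, starting after about E5 gives few or no labeled cells, even with high-dose 4HT. It is not established whether kidney or other loci behave this way. If ours do, the E9 draft could give blank sections throughout a 4HT titration.

Pregnancies will be dated by plug and allocated to doxycycline from E0, from E2–E4, or from E9. The middle group is borrowed from the retina, where it gives sparse labeling with 4HT at E10–E12. Even there, the window is approximate, results depend on dose, and some regimens label nothing.

All groups will receive the same concentration, chosen from 0.5–2 mg/mL in water. Injected mothers will receive one identical intraperitoneal 4HT dose at E12. Each start will also have litters receiving only doxycycline, because exposure from conception allows some recombination without 4HT in retina.

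We will count labeled cells per kidney, using the final reporter and a uniform sectioning scheme, and report the proportion of blank kidneys by litter. Diffuse staining will not be scored. Clusters will be recorded without assuming that each arose from one recombination event.

If only the early starts label, E9 will be dropped. If E9 labels adequately, it remains eligible. If even E0 with 4HT is blank, we will check doses, drug delivery, driver and reporter before proceeding.

A schedule with labeled cells in its controls cannot date marking to E12. For such a schedule, we will first try less doxycycline or a later start within the early window, then verify that useful labeling persists.

The spread analysis will use only kidneys from a schedule that gives sparse, usable labeling and no labeled cells in its matching controls, with animal numbers set from that schedule's pilot yield.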